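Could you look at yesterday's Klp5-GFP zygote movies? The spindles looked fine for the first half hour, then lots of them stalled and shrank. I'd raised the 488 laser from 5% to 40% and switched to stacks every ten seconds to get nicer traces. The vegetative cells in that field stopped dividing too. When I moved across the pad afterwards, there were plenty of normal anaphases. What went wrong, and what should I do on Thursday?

I can't view the movies here, but this sounds very much like phototoxicity. You raised the power about eightfold and imaged more often, and only the illuminated field suffered. Normal anaphases elsewhere argue against a bad pad or strain.

On Thursday, I'd do the following.

1. Return to 5% with 50 to 100 ms exposures, taking seven to nine planes 0.6 µm apart every minute or two.
2. Find and focus on zygotes in transmitted light, and make sure the laser is off between exposures.
3. If traces are noisy, try 2 × 2 binning before adding power.
4. Run one field at those settings and a distant one with only a stack every five minutes. Compare division timing and completion, using neighbouring vegetative cells as an extra check. If the first field lags, halve its dose.

If you need ten-second sampling, record three- to five-minute bursts at low power with fewer planes, using a fresh field each time. Should cells stall even with minimal light, make a fresh pad and check the stage temperature. If only meiosis I spindles still misbehave, compare them with an untagged Klp5 strain, since a motor tag can impair that division despite normal growth and spore counts.

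Leave yesterday's high-power movies out of the analysis, including the first half hour, because damage starts before spindles visibly stall.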